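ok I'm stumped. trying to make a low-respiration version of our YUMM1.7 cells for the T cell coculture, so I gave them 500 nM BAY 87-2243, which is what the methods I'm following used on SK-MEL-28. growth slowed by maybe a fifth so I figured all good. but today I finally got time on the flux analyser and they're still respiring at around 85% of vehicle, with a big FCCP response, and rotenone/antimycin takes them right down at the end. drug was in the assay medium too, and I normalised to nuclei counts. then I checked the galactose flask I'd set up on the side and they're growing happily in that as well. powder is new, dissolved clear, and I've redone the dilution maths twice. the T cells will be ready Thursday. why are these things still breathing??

My best bet is species. SK-MEL-28 is human, YUMM1.7 is mouse, and BAY 87-2243 can be much weaker in mouse cells, where full blockade may take around 20 µM. A difference in its binding site may be why, though that's unproven. Growth can slow well short of full blockade, and the galactose growth backs up your flux data: they really are respiring.

1. To test this, titrate BAY from 1 nM to at least 20 µM on YUMM1.7 and a human line side by side, with rotenone alone as a positive control. At 0.1% DMSO that needs a 20 mM stock, so check solubility. Overnight survival in galactose will do if the analyser is booked. If only the human cells respond at low doses, raise the dose or change inhibitor.
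2. If neither responds, suspect the powder or precipitation in medium, and try another lot.
3. Drug efflux is less likely, but would show up as sensitivity restored by elacridar.

For Thursday, I'd switch to piericidin A or rotenone, both of which work in mouse cells, or EVP 4593 at around 200 nM. Try 10 nM to 1 µM now and take the lowest dose that abolishes FCCP-stimulated respiration or, without the analyser, stops growth in galactose. Use glucose medium with 1 mM pyruvate and 50 µg/mL uridine for all experimental arms.

Any of these drugs will also hit your T cells, so pretreat the tumour cells, wash thoroughly, and check that respiration stays down for the length of the coculture. Put medium conditioned by the washed cells on T cells alone to check carryover. If the inhibition fades or carries over, an Ndufs2 knockout is the cleaner route for the next round. It also tests specificity, since an on-target dose, however high, shouldn't slow its growth.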